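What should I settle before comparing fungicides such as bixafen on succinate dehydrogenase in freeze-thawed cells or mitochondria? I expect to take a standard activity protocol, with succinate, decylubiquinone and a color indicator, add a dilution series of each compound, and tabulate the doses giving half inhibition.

**Accepted answer:** Settle whether the decylubiquinone affects inhibition. It does for bixafen in freeze-thawed HEK293 cells and honeybee mitochondria, making potency partly a property of the protocol. Other compounds and materials need their own test.

Use succinate:cytochrome c reductase, which works without extra quinone. At roughly half inhibition, replicate inhibitor and solvent reactions with and without 80 µM decylubiquinone, subtracting malonate blanks. Control for complex III inhibition by substituting glycerol-3-phosphate for succinate, with antimycin blanks. Equal percent inhibition lets you keep quinone in that assay. Otherwise, drop it or tabulate its concentration too.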